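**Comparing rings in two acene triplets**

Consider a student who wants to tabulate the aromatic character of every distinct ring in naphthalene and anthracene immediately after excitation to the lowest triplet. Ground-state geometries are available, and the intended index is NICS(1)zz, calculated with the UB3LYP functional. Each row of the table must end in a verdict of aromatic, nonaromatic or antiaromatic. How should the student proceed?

Calculate each value with both UB3LYP and UHF, holding geometry and basis constant. In these triplets, UB3LYP lies about 10–30 ppm above full π-space CASSCF, a gap that does not reveal which is more accurate. Naphthalene's rings and anthracene's central ring remain antiaromatic, but the verdict on anthracene's outer rings changes, which UB3LYP alone would conceal.

Tabulate both results and retain verdicts whose signs clearly agree. When signs conflict or either result approaches zero, enter "method-dependent" and, where affordable, supply CASSCF as a third opinion.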